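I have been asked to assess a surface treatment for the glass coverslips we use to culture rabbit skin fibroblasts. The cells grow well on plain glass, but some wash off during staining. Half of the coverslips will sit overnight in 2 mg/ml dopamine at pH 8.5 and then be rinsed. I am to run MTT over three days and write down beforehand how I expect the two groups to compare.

An MTT reading arises from the number of cells multiplied by the activity of each, and that number depends on both attachment and division. Polydopamine pulls these in opposite directions. It catches more cells at first, but contact with it slows their division. Since plain glass already suits our fibroblasts, predicting that the stickier surface wins throughout would overlook the larger, cumulative effect.

I therefore expect the coated group to lead for roughly 12 hours and to trail over 24–72 hours, with fewer cells that are each normally active. Published results are mixed, so I need a pilot to check the direction and size in rabbit cells.

I will seed sparsely, read at 6, 24, 48 and 72 hours, and divide each blank-corrected coated value by the plain glass value from the same hour. Cell-free coated coverslips will show any reaction with MTT or its product. On parallel coverslips I will count cells by DNA content and measure EdU incorporation. Unchanged signal per cell with less EdU labeling would support slower division.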